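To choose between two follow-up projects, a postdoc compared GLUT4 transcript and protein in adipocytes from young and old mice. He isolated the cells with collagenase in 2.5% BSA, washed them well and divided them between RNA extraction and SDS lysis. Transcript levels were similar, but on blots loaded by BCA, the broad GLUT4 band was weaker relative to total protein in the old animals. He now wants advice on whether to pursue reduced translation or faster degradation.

Neither project is justified until the protein difference holds in cells isolated without BSA. Well-washed adipocytes can still carry albumin from the digest, and the protein assay and lane stain both treat it as cellular material. The measured ratio becomes roughly the true ratio × (1 − f), where f is albumin's share of the protein. Greater carryover in the old animals' preparations would lower apparent GLUT4 while leaving RNA untouched. His broad band may also merge GLUT4, around 54 kDa, with nonspecific signal on albumin at 60–65 kDa.

He should reprobe the membranes for BSA, then prepare fresh cells with albumin excluded from digestion and washing alike. Because the case for unchanged yield is still weak, he should first compare the two buffers on portions of one pad. He can then lyse immediately, load about 10 µg within a verified linear range, and normalize only the 54 kDa band to total protein. Switching the old blots to actin would leave any spurious signal in place.

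If the deficit persists, he can test synthesis and turnover, validating BSA-free cells before using them in live assays.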